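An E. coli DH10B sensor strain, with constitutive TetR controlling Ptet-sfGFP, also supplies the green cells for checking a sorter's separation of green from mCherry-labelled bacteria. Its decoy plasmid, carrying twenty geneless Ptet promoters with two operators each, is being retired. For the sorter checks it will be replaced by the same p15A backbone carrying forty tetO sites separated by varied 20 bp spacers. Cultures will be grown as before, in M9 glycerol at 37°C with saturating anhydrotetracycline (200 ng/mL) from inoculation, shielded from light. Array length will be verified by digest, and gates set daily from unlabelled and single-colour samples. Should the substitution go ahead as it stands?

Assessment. The sorter checks require green cells that remain clearly distinguishable from red and unlabelled cells on the day of use. Both plasmids carry forty operators on the same backbone, but operators within promoters need not bind TetR exactly as those in a compact array do. That difference could shift a sensor's response at partial induction. With saturating anhydrotetracycline, however, TetR has very little affinity for either arrangement, and the reporter should be fully derepressed.

This depends on induction lasting until harvest. Anhydrotetracycline degrades gradually at 37°C, growth on glycerol is slow, and total TetR rises with cell number. Yet 200 ng/mL is over 400 nM, or more than 200,000 molecules per cell even at a billion cells per millilitre, well beyond any likely repressor content. Shielding removes the rapid photochemical route of loss. If a little TetR did regain activity, the decoy sites would draw it away from the reporter, and stable sfGFP would preserve the signal meanwhile.

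The array could also change as the cultures grow. Tightly bound TetR can stall replication forks at repeated operators, favouring deletions, but inducer is present from inoculation to relieve that binding. Varied spacers and the recA background further limit rearrangement, and the digest confirms the starting length. Even a cell that later shortened its array would stay green, because induced expression does not require the decoy.

Finally, removing twenty active promoters per plasmid may free some RNA polymerase or alter plasmid copy number through reduced readthrough. Growth rate and brightness could shift modestly as a result. Such a shift should be small beside the separation between fully induced sfGFP and mCherry cells, and the daily single-colour samples will place the gates around the population actually being sorted.

The substitution should go ahead as it stands. Confidence is high, since the differences between these plasmids have little influence on colour separation under the stated growth conditions.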